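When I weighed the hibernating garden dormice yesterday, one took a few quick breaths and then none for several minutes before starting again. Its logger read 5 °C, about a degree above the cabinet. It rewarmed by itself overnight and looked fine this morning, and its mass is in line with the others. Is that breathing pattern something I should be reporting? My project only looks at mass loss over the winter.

No, that's normal breathing for a garden dormouse in deep torpor. They take short bursts of breaths separated by pauses of several minutes or considerably longer. A body temperature just above the cabinet's, unaided rewarming and a normal mass all fit a healthy hibernator.

The weighing may well have triggered the overnight arousal, so note it in your records. Arousals account for most winter mass loss, and extra ones could inflate your results. Weigh quickly in the cold, on the same schedule for every animal, ideally in a tared nest box. The loggers will show how often arousal follows.

I'd call the vet for laboured breathing once an animal is warm, failure to rewarm, or mass falling much faster than in the others.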